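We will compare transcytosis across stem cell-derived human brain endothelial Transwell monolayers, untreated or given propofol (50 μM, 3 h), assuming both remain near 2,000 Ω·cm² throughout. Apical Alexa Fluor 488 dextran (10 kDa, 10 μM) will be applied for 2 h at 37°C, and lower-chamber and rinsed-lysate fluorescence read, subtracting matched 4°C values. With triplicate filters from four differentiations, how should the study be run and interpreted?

Run the comparison as planned, and read the 37°C minus 4°C lower-chamber signal as an estimate of fluid-phase transcytosis. The corresponding lysate difference measures uptake retained in the cells. The main result is the propofol-to-control comparison for each readout.

The alternative to consider is that dextran passes between cells. Cooling slows diffusion as well as stopping vesicle traffic, so the subtraction will not remove that route perfectly. However, monolayers near 2,000 Ω·cm² allow very little 10 kDa dextran through their junctions, and both groups keep the same resistance. The residual leak should therefore be small and similar in both, making it an unlikely source of a treatment difference.

For each differentiation, use triplicate filters for each treatment at each temperature. Give the propofol exposure at 37°C, then equilibrate the cold filters before adding tracer. Record resistance before and after the assay at a common temperature. At 2 h, collect the lower medium, rinse the cells thoroughly with cold buffer and lyse them in a fixed volume. Convert fluorescence to dextran amounts using standards in the matching medium or lysis buffer, with tracer-free blanks, since the transported amounts will be small.

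Subtract each treatment's own 4°C mean and express the results per cm² per hour. Average the filters within each differentiation, then make a paired comparison with n = 4 and report the effect with its confidence interval.

A rise in lower-chamber dextran supports increased transcytosis, particularly if uptake also rises. A rise in lysate alone indicates greater uptake or retention without greater delivery across the cell. A fall in both suggests reduced vesicular uptake and transport. If neither changes, conclude that propofol had no detectable effect on fluid-phase transport under these conditions, with the interval showing how large an effect remains possible.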